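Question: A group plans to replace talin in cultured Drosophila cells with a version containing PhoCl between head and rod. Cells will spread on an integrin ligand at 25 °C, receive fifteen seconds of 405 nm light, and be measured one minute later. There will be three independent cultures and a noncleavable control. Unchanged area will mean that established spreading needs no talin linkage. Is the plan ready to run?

Model answer: The plan equates delivering a stimulus with breaking a stressed connection, and never observes the break. In any such design, an ineffective tool and an unnecessary target give the same negative result.

If the fly talin stays connected, both groups will keep their area and the linkage will be wrongly dismissed. The noncleavable control reveals light damage but cannot demonstrate release. There are grounds for doubt, because in mammalian talin neither PhoCl nor PhoCl2c causes collapse, even near 1,000 mW/cm². With the cause unknown and the evidence confined to one protein, failure in flies is only suspected.

The plan is therefore not ready, as tension cannot be trusted to ensure fast release. A better candidate is AsLOV2-Zdk2, which withstands talin-scale forces for minutes in the dark and disconnects under 458 nm pulses near 3 mW/cm². The group should join differently coloured halves through this pair, choosing V416L for its slow rebinding, and confirm rescue in darkness. They should include a light-insensitive control and establish that the colours separate at 25 °C before interpreting area.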